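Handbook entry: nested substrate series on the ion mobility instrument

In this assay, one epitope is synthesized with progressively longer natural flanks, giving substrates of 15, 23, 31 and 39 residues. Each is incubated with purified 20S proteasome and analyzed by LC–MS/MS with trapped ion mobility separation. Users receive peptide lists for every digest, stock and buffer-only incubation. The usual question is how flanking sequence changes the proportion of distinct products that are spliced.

1. Use an early sample, around two hours, to limit product re-entry.
2. Subtract buffer-only identifications. Then search each stock for synthesis errors, especially deletions, and reject products carrying those junctions. Fragments of impurities can appear only after digestion, so subtraction misses them.
3. Mark products as terminal if any part includes the substrate's first or last residue. Mark the others internal and flag ambiguous mappings. Terminal products are about half spliced and internal ones about one-eighth, probably because end fragments need just one cut and feed splicing readily.
4. Calculate those two spliced fractions, T and I, separately. The pooled share is wT + (1 − w)I, where w is the terminal fraction of all unique products. Longer flanks tend to lower w, and hence the share, which is easily misread as flanks suppressing splicing.
5. Plot w, T and I against length. The guide values rest on limited evidence, so use length-specific values if T or I drifts.
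6. Confirm important products with independently synthesized substrate, since repeating a lot repeats its impurities.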